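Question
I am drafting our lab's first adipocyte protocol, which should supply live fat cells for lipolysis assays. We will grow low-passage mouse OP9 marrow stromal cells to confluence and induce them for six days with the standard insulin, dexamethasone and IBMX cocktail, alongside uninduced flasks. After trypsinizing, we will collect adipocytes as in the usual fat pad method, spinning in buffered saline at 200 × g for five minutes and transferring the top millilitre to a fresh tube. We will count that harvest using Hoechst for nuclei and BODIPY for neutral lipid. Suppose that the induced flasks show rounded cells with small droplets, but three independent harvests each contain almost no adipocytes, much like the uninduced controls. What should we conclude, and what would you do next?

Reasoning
To appear in your count, a cell has to differentiate, survive trypsin, rise into the top millilitre and stain. Only the first step concerns whether you made adipocytes, so let's see which could explain an empty harvest.

Failed induction is the tempting reading, but rounded cells with droplets argue against complete failure. They may be immature, although that alone would not make them invisible. Staining failure also seems unlikely, since BODIPY readily labels small droplets and Hoechst would still reveal the cells. Could they have burst? Large fat cells are fragile, but cells with small droplets should generally tolerate trypsin and 200 × g. Incomplete detachment is possible, though it would leave an obvious layer in the flask.

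That leaves the spin. Fat pad adipocytes float because one enormous droplet fills nearly the whole cell. Taking lipid at about 0.91 grams per millilitre and the rest of the cell at about 1.06, a cell needs somewhere around forty percent lipid by volume just to match saline. A scattering of small droplets probably falls well short. Your cells would then sink alongside the undifferentiated ones, and both top fractions would be nearly empty however well induction had worked. Three independent harvests would simply repeat the same selection.

So I think it very likely that the adipocytes are in the pellet you are leaving behind. The result shows that few cells float, and gives you no good reason yet to change the cocktail or the cell line.

On the next harvest, keep the pellet and count it beside the top fraction with the same stains, for both induced and uninduced flasks. Plenty of nucleated, droplet-rich cells in the induced pellet, well above the control, would settle it. If they are missing there too, I would be wrong about where the loss occurs.

Assuming they turn up, remove flotation from the protocol. Lipolysis does not require floating cells, so differentiate them in the assay wells and measure glycerol release directly from the washed, attached cultures.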